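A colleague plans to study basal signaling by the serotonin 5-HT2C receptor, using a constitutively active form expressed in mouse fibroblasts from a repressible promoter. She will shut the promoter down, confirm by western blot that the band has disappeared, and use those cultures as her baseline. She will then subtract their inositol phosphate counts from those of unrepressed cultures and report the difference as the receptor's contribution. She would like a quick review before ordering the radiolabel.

The baseline needs to be cells that lack the receptor altogether. Repressed cells cannot be assumed silent, and any activity they retain would be subtracted as though it were background, making the receptor's contribution look too small.

The reason for care comes from US28, a constitutively active viral receptor. In inducible HEK cells, expect about half its raw inositol phosphate signal to remain after over 90% of the protein is removed, and a fifth to a quarter after over 99%. Those rough guides rest on one clone. In infected glioblastoma cells, US28 signals strongly even when undetectable by blot. The cause is unknown, and the mismatch is not established for other receptors, so she should test her own line as follows.

1. Grow unrepressed, repressed and receptor-null fibroblasts side by side. The parental line will serve if it lacks the receptor. Include null wells with and without the repressing drug so that treatments match.

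2. Label with tritiated myo-inositol, then allow three hours of accumulation in 20 mM lithium chloride.

3. Divide inositol phosphate counts by total incorporated label for each well.

4. Blot parallel cultures at several exposures to record how far the protein falls.

5. Confirm that unrepressed cells signal above the null. Otherwise the assay cannot judge whether repression works.

6. Subtract the matching null value from each reading. The corrected unrepressed value is the receptor's contribution, and the corrected repressed value divided by it is the fraction of activity remaining.

If the repressed cultures match the null, they are an adequate off condition for this readout. If they signal well above it, she should describe them as partly active, whatever the blot shows. She can order the label now, add the null wells, and take her baseline from them.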